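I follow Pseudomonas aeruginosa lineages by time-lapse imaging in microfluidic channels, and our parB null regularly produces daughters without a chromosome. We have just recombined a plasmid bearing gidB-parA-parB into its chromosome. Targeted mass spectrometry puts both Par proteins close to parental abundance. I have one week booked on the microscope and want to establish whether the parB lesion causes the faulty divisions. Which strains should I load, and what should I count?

Protein abundance averaged over a culture does not predict whether a P. aeruginosa parB strain will segregate properly. Mass spectrometry, like blotting, can miss differences in timing or between cells. Your integrant may therefore keep producing empty daughters even if the lesion is entirely responsible.

Make a true revertant before using that booking. Select a second crossover, rebuilding with sacB if your plasmid lacks a counterselectable marker. Verify by PCR and sequencing that one wild-type locus remains, with no backbone or mutant allele.

Load parent, null, integrant and revertant with identical medium and flow. Score at least 5,000 newborn cells each. Zero empty daughters among N gives an approximate 95% ceiling of 3/N. Check ParB foci by immunofluorescence, and test swimming and swarming individually on plates.

Let the revertant decide. Recovery implicates the replaced region, including possible effects on ParA, whereas continued failure suggests another mutation. Integrant failure is thinly documented and its mechanism is unknown, so use your movies to see whether yours improves at all.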